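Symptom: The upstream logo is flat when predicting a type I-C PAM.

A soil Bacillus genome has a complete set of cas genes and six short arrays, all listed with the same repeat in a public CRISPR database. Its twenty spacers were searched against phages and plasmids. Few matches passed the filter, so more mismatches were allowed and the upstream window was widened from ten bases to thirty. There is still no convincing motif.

Compare the spacers with each other, and give any shared terminal block back to the repeat before you rerun the search. In short arrays, annotation software can count part of the repeat as spacer, and it can make the same mistake in all six arrays. About three quarters of those bases will mismatch a real target. If they sit at the 5′ end, the PAM falls inside the stretch you are calling the protospacer, where no widening of the upstream window will reach it.

1. Download the arrays with their surrounding sequence and group them by repeat family. Orient them from transcription data or a characterized related repeat, since the database direction may be backwards.

2. Make two stacks of the unique spacers, one flush at the 5′ end and one flush at the 3′ end. For each column, divide the count of the commonest base by the number of spacers. Look for several consecutive terminal values near one, and put the boundary where they drop. Ignore a lone conserved base, which may reflect chance or acquisition bias.

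3. Reassign the block to the adjacent repeat, extending the outermost copy by the same amount even where it differs. Internal copies should agree with one another and with any characterized relative. If there is no block and the repeats are complete, keep the original boundaries.

4. Align the intervals between nearby arrays to recover missed degenerate repeats and their spacers.

5. Repeat the search, leaving out CRISPR arrays. Extend hits to full spacer length, restore the strict filter, and drop duplicates. Plot about ten flanking bases per side from the spacer-matching strand.

6. Require a motif that touches the protospacer's 5′ end and is backed by several independent spacers. Revisit the boundaries if mismatches cluster at one end, and the orientation if the motif lies downstream.

Evidence on how common this fault is remains thin, so let step 2 decide whether you have it. Confirm any motif with an interference assay.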